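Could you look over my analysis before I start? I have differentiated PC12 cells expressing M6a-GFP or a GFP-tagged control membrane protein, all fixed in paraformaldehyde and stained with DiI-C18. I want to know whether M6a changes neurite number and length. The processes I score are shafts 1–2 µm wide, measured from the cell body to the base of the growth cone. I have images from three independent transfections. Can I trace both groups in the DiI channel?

Yes, trace both groups in the DiI channel as planned. A shared stain becomes misleading when the structures being scored are very thin membrane tubules, about 100–200 nm wide, of the kind M6a can induce. DiI may fill those incompletely and fixation may remove them, so the overexpressing group loses more of its count and length. Your shafts are roughly ten times wider, and your measurement stops at the base of the growth cone. DiI outlines such neurites well, and any fine tubules extending from them do not enter your result.

Code the image files so that you score them blind. Use GFP to identify transfected cells, with the same selection rule for both constructs. Set a minimum neurite length beforehand, such as one cell body diameter, and decide how to handle branches, crossings, and processes that leave the field. Then record the number and length of neurites for each cell. Summarize each group within each transfection, and compare the constructs using the three transfections as your replicates.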